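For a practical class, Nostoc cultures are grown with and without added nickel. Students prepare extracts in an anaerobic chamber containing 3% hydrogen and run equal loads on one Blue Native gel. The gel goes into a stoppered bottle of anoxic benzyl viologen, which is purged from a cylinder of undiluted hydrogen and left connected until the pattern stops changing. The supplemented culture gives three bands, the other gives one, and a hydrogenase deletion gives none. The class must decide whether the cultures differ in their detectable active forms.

A hasty verdict would wrongly blame the chamber's gas for the missing bands.

1. When would that suspicion be justified? It applies when gels are stained under a few percent hydrogen, which can leave even a major active complex invisible.

2. Does it apply here? It does not, because staining took place under undiluted hydrogen. Both lanes had about 0.8 mM dissolved substrate, whatever the chamber contained.

3. What should the class conclude? They should accept the gel and report fewer detectable active forms without added nickel. Claiming disassembly would additionally require locating the subunits.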